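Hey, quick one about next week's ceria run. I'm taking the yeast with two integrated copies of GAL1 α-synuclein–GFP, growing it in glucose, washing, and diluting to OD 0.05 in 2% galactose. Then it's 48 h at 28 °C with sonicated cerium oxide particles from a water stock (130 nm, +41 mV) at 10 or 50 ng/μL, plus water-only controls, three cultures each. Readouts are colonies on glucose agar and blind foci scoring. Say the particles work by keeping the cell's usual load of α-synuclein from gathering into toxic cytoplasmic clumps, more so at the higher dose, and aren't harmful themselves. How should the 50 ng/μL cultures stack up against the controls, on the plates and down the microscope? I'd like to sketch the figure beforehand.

The detail that stands out is the return to glucose for plating, because that switches GAL1 off. It would erase the difference if the controls merely paused briefly and ended up with as many living cells. But two-copy α-synuclein strongly slows growth and kills some cells in galactose, and starting at OD 0.05 leaves room for roughly six or seven doublings over which protected cultures can pull ahead. Glucose can't revive dead cells or make up missed divisions, so the plates will simply report how many viable cells each culture has at 48 h, which is what you want.

On your assumption, the 50 ng/μL cultures should give clearly more colonies per mL than the water controls. The colonies themselves should be broadly similar in size, since expression is off on the agar.

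Down the microscope, expect many control cells to have bright cytoplasmic foci. At 50 ng/μL, a smaller fraction should have foci, with fewer per cell and more of the GFP at the plasma membrane or spread through the cytoplasm. Total GFP per living cell should be similar, because the same amount of protein is being distributed differently.

I'd sketch two panels with 0, 10 and 50 ng/μL along the bottom and three points per dose. Draw colony-forming units per mL rising and the percentage of cells with foci falling, with 10 ng/μL in between, and leave the exact heights for the data.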